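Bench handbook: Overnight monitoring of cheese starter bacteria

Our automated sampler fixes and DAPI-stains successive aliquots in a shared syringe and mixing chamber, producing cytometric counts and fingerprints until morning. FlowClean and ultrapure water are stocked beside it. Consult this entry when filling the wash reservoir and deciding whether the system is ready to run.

1. Combine 5 mL FlowClean with 495 mL ultrapure water to make 1%. Neat or 10% cleaner can deform fingerprints, and neat cleans little better than water.
2. Wash the complete sample path between measurements, then rinse twice with ultrapure water to limit residue.
3. Alternate cultures with stained water blanks. Calculate 100 × blank concentration / preceding culture concentration. Some cells persist, so expect 1–4%; 0.1% is unrealistic.
4. Verify patterns against hand-stained and water-washed controls, because this recipe is established for few species.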